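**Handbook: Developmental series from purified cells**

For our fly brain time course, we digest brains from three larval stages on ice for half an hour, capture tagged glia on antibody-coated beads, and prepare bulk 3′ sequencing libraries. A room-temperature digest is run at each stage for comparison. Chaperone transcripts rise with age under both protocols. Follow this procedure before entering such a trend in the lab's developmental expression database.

A rising curve can form in two ways. Older glia may contain more of a transcript in the larva, or they may make more while being isolated. Matching curves at two temperatures cannot separate these explanations, because chilled cells can still activate heat shock genes, along with genes peculiar to cold. Support for this comes from little beyond zebrafish, so test it directly in flies.

1. Mark the trend as unresolved, since neither digest represents an untouched brain.
2. Repeat both digests at every stage, with replicates, because responsiveness can change with age. Include 10 mM 4-thiouridine to tag RNA made during those 30 minutes. Exclude light, and do not prolong exposure at this dose.
3. Run parallel digests lacking the analog. They reveal the error floor and whether you must titrate the dose to keep expression unchanged.
4. If delivery is feasible, label intact larvae for 30 minutes and immediately homogenize their brains. This identifies transcripts that are always replaced quickly. Remember that injection can stress larvae and that whole brains are mostly nonglial.
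5. Heat extracted RNA at 50°C for 15 minutes with 10 mM iodoacetamide in 50 mM sodium phosphate and 50% DMSO. Stop with DTT before making libraries. Tagged positions will then appear as T-to-C substitutions.
6. Require base quality of at least 20, coverage of at least ten reads, and no more than 25% mismatches per position. Otherwise, errors and strain polymorphisms will pass for label.
7. Divide substitutions by all reference T bases read for each gene. Select genes five or more standard deviations above the mean of all genes, expecting around one in a hundred.
8. Compare these with the controls at each stage. Labeling that climbs with age only in digests suggests a growing reaction to isolation. Labeling that also climbs in intact larvae is compatible with a developmental change.
9. Record the limits with the entry. Untagged RNA may still be new, and degradation, selective loss of glia, and stress before labeling go unmeasured.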